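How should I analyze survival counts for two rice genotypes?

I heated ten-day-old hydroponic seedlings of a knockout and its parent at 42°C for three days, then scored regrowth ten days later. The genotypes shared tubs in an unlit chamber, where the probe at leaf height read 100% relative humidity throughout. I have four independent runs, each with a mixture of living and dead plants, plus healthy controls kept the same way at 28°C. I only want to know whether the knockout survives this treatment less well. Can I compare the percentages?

Yes, compare them within each run, and use the runs as your replicates. Subtract the knockout's survival percentage from the parent's, average the four differences, and calculate their standard deviation, s. An approximate 95% confidence interval is the mean ± 3.18 × s/2. If it lies above zero, you have evidence that the knockout does worse. Avoid pooling all the seedlings, because plants heated together are not independent tests of the treatment.

There is a known complication when this assay runs in drier air. Shoots can then transpire more than their submerged roots take up and die of dehydration, so an apparently heat-sensitive line may just lose water faster. People investigate that by adding a near-saturated treatment and seeing whether the gap narrows.

Your probe shows that the air was already saturated, and there were no lamps warming the leaves above it. Evaporative demand was therefore negligible, and your question needs no extra treatment. Go ahead with the paired analysis, and state the temperature, duration, darkness and humidity alongside the result.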